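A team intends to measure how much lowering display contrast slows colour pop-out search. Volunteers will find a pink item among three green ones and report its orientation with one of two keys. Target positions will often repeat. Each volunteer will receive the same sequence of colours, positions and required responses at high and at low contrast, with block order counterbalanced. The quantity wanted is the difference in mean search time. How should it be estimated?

Start from what contributes to one reaction time. For volunteer i on trial t at contrast c, write

T(i,c,t) = m(i,c) + H(i,t) + O + e.

Here m is the baseline time at that contrast, H is the net priming from all earlier colours, positions and responses, O is the effect of block order, and e is noise with mean zero.

The form of H matters when one asks how far response priming spreads. In displays like these, the last response helps almost exclusively at its own target position, while older responses also help elsewhere. A claim of position specificity would therefore require examining longer lags and comparing graded transfer with complete transfer and none.

This team, however, wants a contrast effect, and presents the same sequence in both conditions. Every trial has a partner with the same scheduled history at every lag and every distance. Averaging over trials and subtracting gives

D(i) = m(i,low) − m(i,high) + order difference + averaged noise.

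H has dropped out without our having to specify its reach. Counterbalancing gives the order difference opposite signs in the two halves of the sample, so it drops out of the group mean. Should contrast also alter the time saved by priming, that change is part of the total effect of contrast on this sequence, and properly remains in D.

The calculation is therefore the ordinary one.

1. Apply the same rules for excluding errors and anticipations at both contrasts, and tabulate accuracy for each.

2. Calculate each volunteer's mean correct reaction time in each condition.

3. Subtract the high-contrast mean from the low-contrast mean to obtain D(i).

4. Across the n volunteers, calculate the mean of D and its standard deviation s.

5. Form the 95% interval as mean D ± t × s/√n, where t is the 97.5th percentile of Student's distribution with n − 1 degrees of freedom.

The team should go ahead with the paired comparison of means and report it as the cost of lowering contrast.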